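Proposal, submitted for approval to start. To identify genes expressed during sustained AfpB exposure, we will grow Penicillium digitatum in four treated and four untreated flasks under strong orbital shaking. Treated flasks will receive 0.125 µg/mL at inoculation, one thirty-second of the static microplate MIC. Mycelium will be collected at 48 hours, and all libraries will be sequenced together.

Review. The dose looks cautious, but only against a benchmark obtained under other growth conditions. A safety margin is worth little if the threshold itself can move, and it can whenever the vessel and its handling change.

The benchmark here is the static plate, which greatly understates what AfpB does to this fungus in shaken culture. Why it does so is unresolved. The likely outcome is four control libraries with nothing to compare them to.

I recommend a pilot before approval. With dosing at inoculation, flask growth can vanish at about half the proposed concentration, or MIC/60, and even MIC/130 leaves only about 5% of control biomass. The authors should test twofold dilutions from MIC/16 to MIC/1,000 against an untreated control, under exactly the final conditions, continuing until they bracket partial growth. They should choose a reproducible dose from the harvest weights and set flask numbers accordingly. Briefly treating pregrown mycelium would supply material, but would measure an acute response, in which some genes move the opposite way. For sustained exposure, they need the flask titration.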